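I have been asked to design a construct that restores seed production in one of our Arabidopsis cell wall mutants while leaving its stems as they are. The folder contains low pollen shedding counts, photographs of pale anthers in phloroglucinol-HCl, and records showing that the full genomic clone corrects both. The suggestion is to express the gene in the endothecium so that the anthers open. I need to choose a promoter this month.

Nothing in the folder shows a closed anther, yet the promoter choice assumes one. Phloroglucinol mostly sees coniferaldehyde residues, and anthers can lose that reaction while staying lignified and opening on schedule. If our pollen is aborting, I could spend months repairing an opening mechanism that works. The genomic clone does not settle this, since it could correct two independent defects.

Before ordering anything, I need these comparisons with wild type, on three or more plants each.

1. I will cut toluidine blue sections across anther stages 11 to 13. The septum should give way at 12 and the stomium at 13. I must follow the contents throughout, because a full locule at 11 can lose its pollen later.
2. I will Alexander-stain whole anthers to separate purple grains with cytoplasm from green, collapsed remains. Shed samples would not tell me what stayed behind.
3. I will check survivors for three nuclei with DAPI and for germination in vitro, since freeing useless grains would gain us nothing.
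4. I will image the endothecium of cleared anthers by confocal, with 405 nm excitation, 420–530 nm collection and matched settings. Preserved autofluorescence would point to changed composition, and a loss would support reduced deposition.
5. I will pollinate mutant pistils with wild type, because a female defect could defeat any anther construct. I will also cross heterozygotes with wild type in both directions, where fewer than 50% heterozygous offspring would indicate a gametophytic effect.

The first two checks decide the design. If good pollen sits in closed or late anthers, an endothecium promoter is worth trying. If anthers open normally on aborted grains, I need to find where pollen development requires the gene, with the tapetum and the pollen itself as candidates. The evidence is too thin to give odds on either, so the promoter order waits for the slides.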